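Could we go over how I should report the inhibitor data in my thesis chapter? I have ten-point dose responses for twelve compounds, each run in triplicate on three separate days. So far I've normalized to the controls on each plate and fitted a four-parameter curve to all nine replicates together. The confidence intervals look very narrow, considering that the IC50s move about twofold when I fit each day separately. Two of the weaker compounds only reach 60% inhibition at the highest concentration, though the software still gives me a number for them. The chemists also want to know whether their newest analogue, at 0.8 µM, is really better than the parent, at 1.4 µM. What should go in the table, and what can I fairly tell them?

Fit each day separately and report the geometric mean of the three IC50s, with n = 3. Your intervals are too narrow because pooling treats nine wells as independent experiments, when each day's triplicates share dilutions and reagents.

Convert each daily IC50 to pIC50 and do the statistics on that scale. In the table, give mean pIC50 ± SD, geometric mean IC50 with its 95% confidence interval, Hill slope and n. The interval is the mean ± 4.30 times the standard error, transformed back to concentration. Keep your plate normalization, state any fitting constraints, and put the daily values in an appendix.

For the two weak compounds, the plateau is undefined, so the free fit is unreliable. Report the observed inhibition, such as 60% at the highest concentration, with its SD and that concentration. If they cross 50% each day, you can add an approximate IC50 with maximal inhibition fixed at 100%, footnoting that assumption. I wouldn't rank them against each other.

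The analogue's apparent advantage is 1.75-fold, or 0.24 log units, which is similar to your daily variation. It could still be real if both compounds were run together and drifted together. Calculate their pIC50 difference within each day, then the mean difference and its 95% interval, equivalent to a paired t test. Transform that back to a potency ratio. If its interval excludes one, you have evidence of a modest improvement. If they were run on different days, use Welch's test on the pIC50s instead.

Until then, I'd tell the chemists, "The analogue looks slightly more potent, but we haven't yet distinguished it from the parent." If the answer decides what they make next, run the pair on the same plates with independent dilutions on about six days, fixing that number beforehand. Check both stocks' concentration and purity first, since stock errors alone could produce a difference this size.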